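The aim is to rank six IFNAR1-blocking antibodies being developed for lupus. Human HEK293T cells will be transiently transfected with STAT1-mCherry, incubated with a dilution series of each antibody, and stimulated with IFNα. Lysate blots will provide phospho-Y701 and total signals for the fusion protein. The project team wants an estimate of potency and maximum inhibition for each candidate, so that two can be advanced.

The usual first step would be to express each band as a percentage of the interferon-only lane and treat zero as complete blockade. However, abundant transfected STAT1 may be phosphorylated without any receptor input. A fully effective antibody would then appear to plateau at partial inhibition. Evidence for this is narrow, and some human cells show clean interferon dependence, so these cells will be tested first.

1. Parental and IFNAR1-knockout cells will receive several plasmid doses, mCherry alone or no DNA, each with and without IFNα.
2. Phospho-Y701 will be normalized to total STAT1, with fusion and endogenous bands scored separately.
3. Knockout signal that grows with STAT1 dose will be read as likely overexpression background, since secreted type I interferon cannot explain it.
4. Ranking will use a dose giving minimal knockout signal and strong parental induction. Dilution is not guaranteed to achieve this, and otherwise we will measure endogenous STAT1 in untransfected cells.

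Using normalized values from the validated format, percent inhibition will be 100 × (IFNα alone − IFNα with antibody) ÷ (IFNα alone − untreated). Fitted curves will give potency and maximum effect.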